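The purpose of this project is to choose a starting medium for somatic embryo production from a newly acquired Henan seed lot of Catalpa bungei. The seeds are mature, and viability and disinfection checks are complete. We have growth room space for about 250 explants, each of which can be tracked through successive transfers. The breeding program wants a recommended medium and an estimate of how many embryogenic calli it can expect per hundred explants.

**Treatments.** All induction media will be dominated by cytokinin. We will omit the standard 2,4-D medium with little cytokinin, since in this material it tends to produce brown callus that turns necrotic. We will compare 1.0, 1.5 and 2.0 mg/L benzyladenine (BA), each in three replicates of 27 explants. The base will be full-strength MS with 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, adjusted to pH 5.6–5.8.

**Handling.** Embryos will be plated intact and held at 25°C without light. Emerged cotyledons, hypocotyls and plumules will continue separately on their assigned medium, renewed at three-week intervals.

**Primary outcome.** On day 20, we will calculate the proportion of explants with green, compact callus in each replicate, because this is the precursor of embryogenic tissue. Yellow and brown callus will be reported separately. Pooling the colors could favor a medium whose tissue will not survive.

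**Decision rule.** We will compare replicate means and their uncertainty, provisionally choosing the medium with the most green callus. Near ties will go to the one with less browning.

**Follow-up.** An absence of embryos at induction will not count as failure. Green callus will pass to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16 hours of daily light at about 50 µmol/m²/s. Since DKW is unlikely to complete the conversion, the resulting yellow-green callus will pass to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. We will score embryogenic callus 20 days later.

**Yield.** Calli per hundred explants will equal 100 × green fraction × yellow-green fraction × embryogenic fraction, with each fraction based on the pieces entering that stage. We anticipate fewer than ten, without dividing callus.

**Limits.** Little is known about how genotypes differ, so our recommendation will become final only when this lot produces embryos.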